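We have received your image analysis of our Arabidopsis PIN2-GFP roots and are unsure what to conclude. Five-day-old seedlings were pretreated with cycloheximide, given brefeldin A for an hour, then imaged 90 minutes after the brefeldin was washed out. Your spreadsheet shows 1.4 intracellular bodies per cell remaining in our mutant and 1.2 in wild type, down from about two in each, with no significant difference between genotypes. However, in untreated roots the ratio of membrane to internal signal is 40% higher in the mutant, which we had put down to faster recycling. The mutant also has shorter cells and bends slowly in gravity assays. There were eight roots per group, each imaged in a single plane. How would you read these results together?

The mutant appears to have a different PIN2 distribution, but these data neither support nor exclude faster recycling.

1. The washout looks incomplete. Wild-type bodies should largely disappear by 90 minutes, yet 60% remained. With eight roots and single planes, 1.4 versus 1.2 is inconclusive, and it leans against faster recycling anyway.
2. The higher ratio could reflect geometry, since shorter cells have more PIN2-rich end membrane relative to their interior. If it is real, slower endocytosis or reduced vacuolar delivery could also explain it.
3. Slow bending fits altered auxin transport, but slower elongation alone could cause it.

Start by comparing length-matched epidermal cells in the existing images, reporting mean membrane and internal intensities separately. If the difference vanishes, geometry is the likely explanation.

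If it persists, repeat with 50 µM cycloheximide throughout, 25 to 50 µM brefeldin and three generous washes, moving seedlings into fresh wells to limit carryover. Collect short z-stacks at 0, 30, 60 and 120 minutes, and measure the fraction of fluorescence in bodies, since counts miss shrinkage. Use about ten roots per genotype in each of three experiments, averaging cells within roots.

Alongside, measure uptake of 2 µM FM4-64 over 5 to 15 minutes to test for slower general endocytosis, and plot bending against root growth.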